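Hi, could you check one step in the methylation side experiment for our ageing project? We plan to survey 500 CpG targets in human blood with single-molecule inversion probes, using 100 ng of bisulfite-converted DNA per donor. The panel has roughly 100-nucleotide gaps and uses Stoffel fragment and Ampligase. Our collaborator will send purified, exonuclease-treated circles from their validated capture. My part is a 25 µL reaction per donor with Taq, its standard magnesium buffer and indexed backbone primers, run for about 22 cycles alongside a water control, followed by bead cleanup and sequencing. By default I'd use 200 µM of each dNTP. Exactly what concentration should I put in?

The concentration depends on which enzymatic step you are performing. During gap filling, dNTPs are often kept low to limit polymerase activity that could displace the ligation arm and prevent the circle from closing. With 100-nucleotide gaps, that balance could matter, though results differ between labs on whether higher dNTP levels actually reduce capture. However, your collaborator has already completed that step in a validated capture, so you are running an ordinary PCR on closed circles. Purification also makes carryover of nucleotides or capture buffer negligible.

Bisulfite conversion could conceivably change the requirement, because it leaves uracil in the DNA and skews its composition. But the captured inserts are newly synthesised copies, and Taq reads through uracil anyway. The inserts will be AT-rich, so the more relevant question is whether dATP and dTTP could run short. At 200 µM in 25 µL, you have 5 nmol of each nucleotide, and those two alone would support about 3 µg of DNA. A library of this kind typically yields tens to hundreds of nanograms, leaving ample reserve.

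Magnesium is the other constraint, since dNTPs bind it roughly one to one. Standard Taq buffer usually supplies 1.5 mM, and your 0.8 mM total dNTP leaves about 0.7 mM free, which is the normal operating condition for this enzyme. Raising the dNTPs substantially would eat into that margin without improving yield.

Finally, methylated and unmethylated molecules could amplify unequally. Your primers bind the common backbone, so their annealing is independent of methylation, and the single-molecule tags let you collapse duplicates arising over the 22 cycles. Changing the dNTP concentration would offer no clear advantage there.

None of these risks gives a reason to depart from your default. Use 200 µM of each dNTP, which is 0.5 µL of a mix containing 10 mM of each per 25 µL reaction, and go ahead as planned.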